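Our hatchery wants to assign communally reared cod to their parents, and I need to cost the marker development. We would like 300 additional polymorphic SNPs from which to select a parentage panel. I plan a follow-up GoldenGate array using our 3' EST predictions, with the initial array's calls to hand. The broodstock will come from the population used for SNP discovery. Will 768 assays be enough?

They should be, provided you choose contigs by their earlier result. Untried contigs and those with a failed assay return about one marker per two assays. Those that were monomorphic return about one per three. Your 768 slots would therefore supply around 380 markers from the former, but only around 260 from the latter, which would miss your target.

Filter for at least four reads and a minor allele frequency above 25%. Then draw equally on untried and failed contigs, moving to another SNP wherever the first assay failed. Don't discard those contigs along with the monomorphic ones, as you may need them to reach the roughly 600 preferred assays that 300 markers require. Replace any shortfall with three monomorphic-contig assays for every two missing. Parentage needs no particular genes, so skip hand-picking by annotation, which costs nearer four assays per marker.

The rates come from just one cod array, so a margin is sensible. Budget for all 768, and let monomorphic contigs take only the slots that remain.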